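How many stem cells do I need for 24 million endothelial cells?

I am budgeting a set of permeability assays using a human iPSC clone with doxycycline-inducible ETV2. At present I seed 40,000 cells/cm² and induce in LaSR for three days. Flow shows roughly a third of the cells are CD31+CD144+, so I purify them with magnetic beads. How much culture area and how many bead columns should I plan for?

Change the induction medium before scaling up, because you may need no columns at all. LaSR suits differentiation through mesoderm, but with direct ETV2 induction it can leave most cells unconverted. Plain DMEM/F12 can give better than nine in ten, and even mTeSR can give around four in five. LaSR's base contains insulin, which lowers purity. That is only part of the explanation, since mTeSR has insulin too.

1. Seed single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². They should be nearly confluent the next day.
2. Switch to plain DMEM/F12 plus 1 µg/mL doxycycline for three days. Add nothing else, and accept the fall in cell number.
3. On day 3, measure CD31 and CD144 by flow. You want uniform cobblestones, as colony-like clumps indicate incomplete conversion.
4. Replate on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is fine from here on.
5. Count and stain again on day 5. Confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

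For the budget, divide your target by the endothelial yield per stem cell seeded. At a provisional fourfold yield by day 5, you need 6 million stem cells, which occupy 30 cm² at 200,000 cells/cm². Four wells of a six-well plate give some margin, though you will need much more area for replating.

Results vary between labs, and the evidence rests on very few lines, all clonal, with high transgene copy numbers and kept under selection. Pooled or low-copy lines may do worse. Before ordering, try both media at 100,000, 200,000 and 300,000 cells/cm², record purity and yield, and put your own yield into the calculation. If you stay with LaSR, keep the beads in your budget.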